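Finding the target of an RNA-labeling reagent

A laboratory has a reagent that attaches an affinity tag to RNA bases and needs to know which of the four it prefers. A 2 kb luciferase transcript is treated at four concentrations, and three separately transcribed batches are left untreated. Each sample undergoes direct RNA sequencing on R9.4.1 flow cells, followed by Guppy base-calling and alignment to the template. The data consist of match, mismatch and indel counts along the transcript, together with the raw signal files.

Compare every position with the same position in untreated RNA, then ask which base dominates the most affected sites.

Adding up mismatches for each reference base can give the wrong answer. With this pore and base-caller, uridine is already the least accurately called base, and its errors can rise most even when the tag is on cytidine. The pore senses about five nucleotides at once, so a tag may upset weak U calls nearby, although that explanation is untested. Subtracting a transcript-wide baseline leaves the problem intact, because the added errors themselves fall at U.

1. For each position in each sample, calculate mismatches / (matches + mismatches).
2. Subtract the mean untreated rate at that position from each treated rate.
3. Use the scatter among untreated batches to choose a minimum coverage and a noise threshold.
4. Sort adequately covered positions by their change. Count the reference bases in the highest and lowest 5%, about 100 sites each here.
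5. Look for a base that is more common at the top than at the bottom and in the whole transcript.
6. Repeat with other cutoffs, where the enrichment should persist, and with one control against another, where it should vanish.
7. Seek support from indel rates and from dwell times in five-base windows centered on the candidate. Judge effect sizes rather than P-values. A bulky tag can lengthen dwell by about half, while other base modifications may shift it by a tenth or less. Raw currents can help but miss some modifications.

Keep the pooled curves for showing dose response. The ranking suggests a parent base without identifying the adduct or calling single molecules, and it is unreliable for 2′-O-methylation. The evidence behind it is narrow, so test it on your transcript made with a known modified nucleotide.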